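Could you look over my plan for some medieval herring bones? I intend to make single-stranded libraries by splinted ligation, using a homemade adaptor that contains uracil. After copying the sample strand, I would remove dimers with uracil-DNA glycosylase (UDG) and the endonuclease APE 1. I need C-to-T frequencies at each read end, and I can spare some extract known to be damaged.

In ancient libraries made by TACS-TOPO, a topoisomerase-based protocol, that cleanup erases 3′ C-to-T despite normal yield, mapping and 5′ damage. Whether splinted ligation shares the problem is unsettled, but it would leave you underreporting damage.

Split a library from your spare extract just before digestion and treat half. Sequence both shallowly, comparing yield and substitutions at each end. If they match and show damage, keep digesting. If both lack 3′ damage, inspect trimming and compare an adaptor with a baseless dSpacer residue replacing uracil. If only the treated half suffers, try that adaptor without either enzyme.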